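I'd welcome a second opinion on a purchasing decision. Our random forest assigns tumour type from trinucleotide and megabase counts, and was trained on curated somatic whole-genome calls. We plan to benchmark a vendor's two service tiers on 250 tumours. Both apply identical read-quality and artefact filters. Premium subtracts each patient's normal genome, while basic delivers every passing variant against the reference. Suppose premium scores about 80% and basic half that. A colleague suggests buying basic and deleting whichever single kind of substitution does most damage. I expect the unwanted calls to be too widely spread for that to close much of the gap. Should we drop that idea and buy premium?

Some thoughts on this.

Your forest learned from somatic calls, where trinucleotide counts reflect mutational processes and megabase counts reflect the chromatin and replication timing of the tissue of origin. It relies on most input variants having arisen in the tumour's lineage. So what does basic add, and is it concentrated enough to remove?

Your colleague's idea would be sensible if the excess were a narrow artefact, such as C to A changes from oxidation or C to T changes from fixation. But both tiers use the same artefact filters, so the difference between them should be overwhelmingly inherited variation. That means roughly four million single-base variants per person, against thousands to tens of thousands of somatic mutations in a typical tumour.

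Inherited variants favour transitions, but C to T and T to C each contribute only about a third, and the rest spans all the transversions. Deleting the largest class would leave well over two million. Deleting just one trinucleotide context would achieve still less. Each megabase bin would retain hundreds of inherited variants on top of a handful of somatic ones.

Could the forest be unusually sensitive to one class, so that removing it helps disproportionately? A small gain is possible, but the other counts would remain far outside their training range. You would also discard real signal, since C to T, for instance, carries much of the ultraviolet signature. Filtering against population databases would remove far more, but still leave private variants comparable in number to the somatic ones, and would probably require retraining.

I think your expectation is right, and I am quite confident that no single deletion would close much of the gap. If the benchmark comes out as you describe, drop the idea and buy premium.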